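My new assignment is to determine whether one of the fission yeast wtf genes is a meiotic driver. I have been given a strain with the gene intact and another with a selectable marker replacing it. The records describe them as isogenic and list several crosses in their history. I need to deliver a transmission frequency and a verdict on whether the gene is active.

My instinct is to confirm the deletion and start mating, but that leaves the rest of the family unchecked. In any of those earlier crosses, gene conversion could have turned a paralog into an antidote for my gene. Drive would then look weak or absent. Direct evidence is scant and the frequency unknown, so I need to examine these particular parents.

First, I will rank the paralogs by protein similarity to the target's poison. Close antidote-only genes, lacking the short transcript or its start codon near exon 2, come first. Imperfect matches stay on my list.

Next, I will amplify the target locus and every candidate from both parents with unique flanking primers and Sanger-sequence each whole gene. Gels miss substitutions, and short reads may land on the wrong paralog. A long candidate list would justify long-read sequencing.

I will align each allele to its reference, its counterpart in the other parent and the driver, seeking copied tracts, especially in the last exon. I must also compare C-terminal residues and repeats, since one seven-residue repeat can matter.

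A suspect means choosing another verified stock or deleting that locus in both parents. Similarity is not proof, so I will cross with and without it.

Transmission T in the clean cross gives the killed fraction, k = 2 − 1/T. With a fully effective suppressor, I expect T = 1/[2 − k(1 − p)], where p is the share of driver-free spores inheriting it. That share is the recombination fraction r if it comes only from the driver parent, 1 − r if only from the deletion parent, and 1 if from both. I will estimate r from driver-bearing spores, because killing distorts the rest. In a double heterozygote, spores lacking both genes should be depleted.

Finally, this screen misses unrelated suppressors. If I see no drive, I will test a single integrated copy against empty vector in a divergent isolate before calling the gene inactive.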